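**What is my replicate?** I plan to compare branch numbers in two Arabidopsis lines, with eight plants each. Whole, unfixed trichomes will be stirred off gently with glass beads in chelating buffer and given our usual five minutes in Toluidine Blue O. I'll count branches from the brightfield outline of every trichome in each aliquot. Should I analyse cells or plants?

**Best answer:** Brief treatment of intact cells can leave their contents untouched. Bacterial DNA survives the cleanup of sputum RNA, for instance, probably because the bacteria never break. Similarly, stirred trichomes mostly stay faint for five minutes, probably through poor dye entry, and need about an hour for pectin scoring.

That could bias your comparison only if colour decided what you recorded. Outlines are visible without dye, and you count every cell, so a pale three-branched trichome still scores three.

Keep your five-minute stain and use plants as replicates. Process each separately, calculate its mean branch number, and compare the eight values per line.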